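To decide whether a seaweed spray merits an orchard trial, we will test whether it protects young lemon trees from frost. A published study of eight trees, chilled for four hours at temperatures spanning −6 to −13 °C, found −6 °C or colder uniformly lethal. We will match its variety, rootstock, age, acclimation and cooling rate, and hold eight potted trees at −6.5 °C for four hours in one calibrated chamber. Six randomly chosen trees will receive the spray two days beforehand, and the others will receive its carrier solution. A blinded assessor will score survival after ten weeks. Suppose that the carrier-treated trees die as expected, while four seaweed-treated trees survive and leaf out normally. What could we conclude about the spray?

Four of six sprayed trees alive and neither of two controls alive is the whole observation. Ten weeks with normal leafing is a convincing measure of survival, and blinding leaves little room for scoring bias. The carrier accounts for wetting, while random assignment guards against favoring sturdier trees. Chamber gradients could add variation, but should not systematically favor randomly chosen plants.

To credit the spray, though, I need to know that those four would otherwise have died. Suppose it does nothing and four of the eight were going to survive regardless. There are seventy ways to choose those four, and fifteen put them all among the six sprayed trees. That gives a probability of about 21 percent, so the experiment alone is quite compatible with chance.

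The result feels stronger because −6.5 °C is supposed to kill every untreated tree. But the threshold quoted rests on eight trees spread over seven degrees. A death at −13 °C says almost nothing about survival at −6.5 °C, and probably only one to three trees were near the mild end. If true survival there were one half, two trees would both die a quarter of the time. Even eight deaths at exactly our temperature would leave survival of about 30 percent within a one-sided 95 percent limit.

Biology gives me no reason to expect a sharp boundary either. Trees differ in hardiness and in when ice begins forming, easily enough to cover a half-degree margin. Matching variety, rootstock and cooling makes the conditions comparable, but cannot make the original threshold more precise. Our two dead controls add only a little.

We could conclude only that the result is encouraging and that protection remains unproven. I am confident that ordinary survival near the lethal limit cannot be excluded, so an orchard trial would risk chasing a chance result. I would first repeat the chamber test with equal randomized groups of about twelve to fifteen trees, and let that direct comparison decide.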